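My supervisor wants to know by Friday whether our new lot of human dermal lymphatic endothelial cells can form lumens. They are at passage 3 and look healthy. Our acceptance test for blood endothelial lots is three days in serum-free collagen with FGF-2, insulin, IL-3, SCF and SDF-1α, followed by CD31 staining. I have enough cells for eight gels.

A quick verdict of "bad lot" would blame the cells for the medium. Even healthy dermal lymphatic cells make mostly cords under our standard conditions, and those seem to unravel.

For a fair test, four gels will also receive regression-opposing drugs from their very first feeding: forskolin, SB239063 and tubacin at 10 µM each, with IBMX at 100 µM. I'll replenish everything at 48 hours. Capable cells should build open, branched tubes by 72 hours without VEGF-C. Since the evidence is limited, I'll compare optical cross-sections with the four untreated gels before judging.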